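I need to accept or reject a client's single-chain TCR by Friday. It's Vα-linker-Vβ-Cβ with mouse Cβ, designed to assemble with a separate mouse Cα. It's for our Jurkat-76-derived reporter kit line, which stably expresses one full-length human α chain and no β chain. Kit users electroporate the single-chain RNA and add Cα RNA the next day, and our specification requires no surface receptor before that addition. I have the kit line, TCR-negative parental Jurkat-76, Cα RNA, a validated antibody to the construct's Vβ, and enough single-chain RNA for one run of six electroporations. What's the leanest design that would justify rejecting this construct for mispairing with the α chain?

Once the RNA is translated, your single chain enters the endoplasmic reticulum with an unpartnered mouse Cβ. It could be retained and degraded, pair with the resident human α and leave with CD3, or reach the surface without that α at all. Mouse and human constant domains can pair, so the suspected route is credible. However, Vβ staining on the kit line alone would show a specification failure without establishing its cause.

The parental line separates those routes. If it also stains after receiving only the single chain, export does not require your kit's α. If it stays blank while the kit line stains, the α is implicated. That blank is informative only if parental cells take up the RNA and can display its product, so you need a parental sample given Cα RNA as well. Delivering both together is adequate for this control and spares the cells a second pulse.

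Timing matters for the test samples. They should be read the next day, when a user would add Cα, and must never receive it themselves. Staining intact, viable cells keeps retained protein and electroporation casualties from being counted as surface receptor. The kit line has no β chain to confuse the antibody, and mock-pulsed cells establish background without spending RNA.

Peptide multimers would add little, since a mispaired receptor could lose antigen binding and still violate your specification. A clonal difference between the lines remains conceivable, but it is much less likely than α pairing and would not rescue the product. Three conditions therefore suffice, leaving room for duplicates.

Run three conditions in duplicate: kit line with single chain alone, parental with single chain alone, and parental with single chain plus Cα. Stain live cells for surface Vβ the next day against mock-pulsed cells of each line. Reject for mispairing if both kit samples are positive and parental cells are positive only with Cα. I would be confident in that attribution.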